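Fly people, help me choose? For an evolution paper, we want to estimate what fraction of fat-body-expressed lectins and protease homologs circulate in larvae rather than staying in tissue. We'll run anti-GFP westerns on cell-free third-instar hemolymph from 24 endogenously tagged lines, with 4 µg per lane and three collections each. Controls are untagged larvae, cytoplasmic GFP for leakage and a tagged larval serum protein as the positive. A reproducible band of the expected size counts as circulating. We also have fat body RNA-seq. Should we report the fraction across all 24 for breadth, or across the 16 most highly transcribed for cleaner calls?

Either denominator assumes that a blank lane means the protein stays in tissue. Would it mean that for every line?

Third-instar hemolymph is dominated by larval serum proteins, especially late in the stage. A 4 µg load represents only a fraction of a microliter, and much of that mass is storage protein. A lectin or protease homolog could circulate at a thousandth of their concentration, or less, and fall below detection. Your positive control is one of those exceptionally abundant proteins, so it could look excellent on a blot that misses many targets.

Untagged larvae address nonspecific bands, and cytoplasmic GFP addresses leakage, which makes positive calls credible. Neither validates a negative, and three collections can reproduce the same sensitivity failure three times.

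Would keeping the 16 most highly transcribed solve this? Transcript abundance is an unreliable substitute for circulating concentration, because translation, secretion and clearance differ among proteins. The subset could still contain false negatives, and it would change the evolutionary question by selecting on expression, which may itself be associated with secretion.

Nor must every protein circulate in its predicted form. Lectins may be glycosylated and protease homologs cleaved, so the expected size has to include plausible mature products, although free GFP alone would be inconclusive.

The main repair is to make absence informative. For lines that are blank at 4 µg, capture the tagged protein with GFP nanobody beads from several microliters of cell-free hemolymph, carrying the untagged and leakage controls through the same enrichment. This samples far more fluid without overloading the gel. Run matched fat body lysate alongside to establish that the fusion protein is made. A specific hemolymph band beyond what leakage explains counts as circulating. A clear tissue band with blank enriched hemolymph supports retention, while no band in either leaves the line unresolved.

Report across all 24 after that follow-up, giving a range that counts unresolved lines first as retained and then as circulating. The present westerns alone would support only a minimum circulating fraction.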